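An effect can wear away while an experiment runs, leaving a late measurement to describe mostly the aftermath. I met this twice in today's reading.

Silenced chromatin in yeast shuts out transcription by an induced polymerase very well for a couple of hours. Under continuous induction it looks feeble, possibly because the polymerase exploits fleeting openings over generations.

Rapamycin slows seedling roots on agar, but sometimes for only a day or two, perhaps because it comes out of solution. Final root length blends the slow days with the recovered ones. The mechanisms differ, but both early effects get underrated.

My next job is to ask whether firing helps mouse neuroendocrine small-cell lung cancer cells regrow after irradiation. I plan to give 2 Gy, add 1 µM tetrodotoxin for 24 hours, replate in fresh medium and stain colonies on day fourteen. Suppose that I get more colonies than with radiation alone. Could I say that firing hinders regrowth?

My count also comes long after the effect that I care about. The silent day matches the tight chromatin or the slowed root, and thirteen days of recovery follow. Fading alone wouldn't give extra colonies, but in unirradiated cells of this type, washout does, probably through rebound firing. I should suspect that after irradiation too. The result might therefore mean that firing helps regrowth.

I can't borrow the early sampling used for yeast and roots, as there would be no colonies yet. Instead I'll maintain 1 µM tetrodotoxin through day fourteen, beside vehicle and washout arms, each with and without radiation. I'll track the activity marker phospho-CREB across the washout, regard that arm as possibly stimulated, and judge the need for firing from the continuous block.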